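Dear student,

Whenever a treatment affects what you manage to collect, a difference in recovery can pass for biology. In migration assays, people count cells clinging beneath a porous membrane. During long experiments, some cross and then fall off. A drug that loosens attachment can therefore seem to block movement, because its cells go out with the dish. Bear that in mind as we turn to your proposal.

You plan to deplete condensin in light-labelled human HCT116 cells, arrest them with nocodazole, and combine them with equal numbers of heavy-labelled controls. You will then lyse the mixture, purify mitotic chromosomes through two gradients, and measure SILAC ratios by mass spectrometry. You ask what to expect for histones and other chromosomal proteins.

Your samples are matched before a collection step, and your treatment may change who gets through it. Sharing a tube equalizes losses only when both populations tolerate the handling equally. Chromosomes lacking condensin are probably fragile, so they may drop out of your preparation as those cells drop off the membrane, taking their proteins along. Even histones would then look depleted.

In chicken cells, the apparent loss is about half. For your human line it is only a suspicion, so compare DNA yield per mitotic cell in separate pilots. And whereas fallen cells can be counted and added back, arithmetic may not save you: normalizing to histone H4 alone can leave uninterpretable ratios.

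Unless the yields agree, grow extra depleted cells and isolate the populations separately. Measure DNA with PicoGreen before adding SDS, then combine equal DNA masses. Check that the core histone ratios are near one, and only then divide each protein's ratio by that of H4.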